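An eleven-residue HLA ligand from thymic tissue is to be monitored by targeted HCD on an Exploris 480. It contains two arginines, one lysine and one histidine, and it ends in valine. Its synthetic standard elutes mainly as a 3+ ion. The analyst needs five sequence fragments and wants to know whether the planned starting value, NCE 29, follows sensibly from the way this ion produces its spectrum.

Fragments form mainly when a proton reaches the backbone. Arg, Lys and His hold protons away from it, so the approximate number of spare protons is charge minus the count of those residues.

When that difference is positive, cleavage needs little energy, and even the fifth strongest fragment of a short 3+ ion can peak in the mid-teens.

Here the difference is 3 − 4 = −1. Collisions must supply energy to mobilize a proton, so the usual starting range of 26 to 30 stands. Begin at 29 and verify it with the standard.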